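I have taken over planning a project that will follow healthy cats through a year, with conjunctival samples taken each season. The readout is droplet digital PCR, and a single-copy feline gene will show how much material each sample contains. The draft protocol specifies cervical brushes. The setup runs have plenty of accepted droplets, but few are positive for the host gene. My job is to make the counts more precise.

I need more template, so I will start with collection. A small flocked swab should recover something like fivefold more host DNA from these eyes. Rough bristles detach cells, but droplets can only count DNA that was also carried away and released during extraction.

Since the gain may depend on the products and kit, I will randomise swab and brush to opposite eyes and process them identically. I will then average the log swab-to-brush concentration ratios across cats and back-transform the result. If the swab wins, I will use it every season.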